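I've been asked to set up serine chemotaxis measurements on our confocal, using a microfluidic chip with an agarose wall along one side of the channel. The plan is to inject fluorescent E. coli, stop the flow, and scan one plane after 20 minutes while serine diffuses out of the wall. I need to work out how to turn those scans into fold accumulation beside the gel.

Most people would first run ∆fliC cells as an evenly spread reference and divide by their profile. I can't count on that evenness. Around an agarose plug in a shallow chamber, these non-swimmers leave the zone next to the gel empty at 20 minutes. Whether a chip does the same is unsettled, but such a gap would shrink my denominator exactly where I want the answer.

I'll start with references that swim. Fold accumulation will be wild-type density beside a serine wall divided by wild-type density at the same distance from a buffer wall, with equal loading. A ∆tsr strain of the same background beside a serine wall will test dependence on sensing.

A single confocal plane could also miss cells. I'll load ∆fliC and its parent into separate buffer-only chips and take floor-to-ceiling stacks at once and at 20 minutes, marking the true gel boundary. Any vacant strip gets measured and masked from fluorescence ratios, without being scored as repulsion.

I'll book enough chips for both swimming controls in every session.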